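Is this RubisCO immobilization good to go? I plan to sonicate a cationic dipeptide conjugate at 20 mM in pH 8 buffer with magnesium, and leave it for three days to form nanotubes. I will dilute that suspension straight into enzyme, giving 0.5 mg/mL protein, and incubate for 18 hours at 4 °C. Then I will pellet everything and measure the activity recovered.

You are treating an assembly mixture as though it were pure product. Self-assembly generally leaves some subunits in solution, and these travel with the product into the next step, where they can have effects of their own.

In your case, RubisCO would spend 18 hours with whatever dipeptide failed to join a tube. That free form inhibits it, although the enzyme readily binds and tolerates the tubes. Recovery is liable to come out low, by an amount that shifts with each batch's extent of assembly, and you might mistake that for the unavoidable price of immobilization.

Assembling first is right, but the residual monomer must also go before the enzyme arrives. After the three days, centrifuge at roughly 400,000 g for one hour at 4 °C. Throw away the supernatant and resuspend in fresh buffer, aiming for about 0.8 mg/mL scaffold in the loading mixture. Now add your 0.5 mg/mL RubisCO and continue as planned.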